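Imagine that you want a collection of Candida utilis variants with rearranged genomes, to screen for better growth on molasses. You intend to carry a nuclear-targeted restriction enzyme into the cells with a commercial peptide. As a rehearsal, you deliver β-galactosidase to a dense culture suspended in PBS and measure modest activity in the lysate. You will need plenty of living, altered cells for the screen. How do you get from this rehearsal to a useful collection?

The dense culture in PBS is what should catch your eye. With Xfect, early-log cells in salt-free MES give roughly two to three times the reporter activity of the usual PBS preparation. Stripping the wall offers no clear improvement, even for huge proteins, and weakens cells you need alive. So harvest from YPD below an OD600 of 1 and treat intact cells in 10 mM MES, pH 6.0. Verify the gain in your strain, titrate the restriction enzyme, and confirm rearrangements before screening, because uptake alone does not prove nuclear activity.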